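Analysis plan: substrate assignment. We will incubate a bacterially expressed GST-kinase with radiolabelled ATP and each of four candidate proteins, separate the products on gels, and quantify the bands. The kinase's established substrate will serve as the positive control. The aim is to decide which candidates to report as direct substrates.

Bands arise from the activity of the whole preparation, tag included. Human GST-VRK1 radiolabels both BAF, its established substrate, and free histone H3, yet removing GST makes H3 labelling undetectable and leaves BAF labelling unchanged. A positive control therefore cannot validate a candidate.

Whether our kinase behaves similarly is not established, so we will cleave its tag and assay both forms side by side on the established substrate and every candidate, at equal molarity and below saturation. Selectively lost signals will be assigned to the GST preparation. We will report only candidates that the GST-free enzyme labels.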